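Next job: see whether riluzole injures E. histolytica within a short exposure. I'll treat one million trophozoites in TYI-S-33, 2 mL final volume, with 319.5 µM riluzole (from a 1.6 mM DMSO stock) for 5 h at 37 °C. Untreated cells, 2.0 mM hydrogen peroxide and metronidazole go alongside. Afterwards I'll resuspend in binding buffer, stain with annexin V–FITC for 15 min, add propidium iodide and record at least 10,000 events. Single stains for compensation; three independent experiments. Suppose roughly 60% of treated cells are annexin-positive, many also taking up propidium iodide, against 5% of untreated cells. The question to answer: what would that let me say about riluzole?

Annexin V binds exposed phosphatidylserine, and propidium iodide enters cells whose membranes have failed. A rise from 5% to 60%, with many cells double-positive, would mean substantial injury. Annexin can also reach the inner leaflet of a leaky cell, so double positives do not establish an apoptosis-like death.

Could the solvent be responsible? At 0.5% or so for 5 h I would expect little effect, but this stock is only five times the working concentration. The volume needed is 319.5/1600 × 2 mL, or about 0.40 mL. That makes the culture **20% DMSO**, roughly 2.8 M.

Five hours in that at 37 °C should badly injure trophozoites through osmotic stress and membrane disruption, with further shock on transfer to binding buffer. It could readily account for all the staining. The untreated cells get no DMSO, so the damage would fall on the riluzole side of the comparison. Peroxide and metronidazole cannot separate drug from solvent, and three repeats would reproduce the same problem. Adding a 20% DMSO control would reveal the damage, but would leave any drug effect to be read in already dying cells.

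I need a stronger stock. Riluzole dissolves well in DMSO, so I'll make 63.9 mM, about 15 mg/mL, and add 10 µL per 2 mL. That gives 319.5 µM in 0.5% DMSO. I'll check that it stays dissolved in the medium, include a matched 0.5% vehicle control, and keep the staining and other controls as planned. A reproducible rise over that vehicle would support injury by riluzole within 5 h.

As currently designed, the result would show only that riluzole in 20% DMSO injures the amoebae. I could not attribute any of it to riluzole until I repeat it with the concentrated stock.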